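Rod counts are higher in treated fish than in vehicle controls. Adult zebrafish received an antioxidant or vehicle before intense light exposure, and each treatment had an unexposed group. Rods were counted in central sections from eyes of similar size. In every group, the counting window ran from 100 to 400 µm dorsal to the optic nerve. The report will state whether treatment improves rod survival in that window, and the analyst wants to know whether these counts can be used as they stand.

Counts like these arise when a visible landmark is used to sample the same patch of retina in every animal. Diffuse bright light tends to damage rods in a horizontal band, and a window just dorsal to the nerve commonly samples it.

That landmark causes trouble when it is used to divide the retina into dorsal and ventral halves. The zebrafish nerve lies ventrally, so such a comparison needs the midpoint of the arc. Here, however, one location is being compared between treatments. No damage is being assigned to a half, and the nerve is a suitable anchor.

Use the existing counts. Average the sections to obtain one value per fish, and express each exposed fish's count as a percentage of the mean for its own unexposed group. Compare antioxidant with vehicle using fish as the replicates, and give the difference with a confidence interval. Describe the outcome as rod survival 100 to 400 µm dorsal to the optic nerve. A reliably higher value supports protection at that location.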